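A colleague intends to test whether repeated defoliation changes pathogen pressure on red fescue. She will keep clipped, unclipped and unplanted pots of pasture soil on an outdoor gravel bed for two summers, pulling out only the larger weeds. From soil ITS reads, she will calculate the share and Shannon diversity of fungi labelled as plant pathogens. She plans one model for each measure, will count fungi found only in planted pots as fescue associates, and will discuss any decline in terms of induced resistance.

The design is useful, but the analysis cannot yet support that discussion. A pathogen label means only that a genus typically attacks some plant, and one taxon can account for most of a change in the total.

In outdoor pots of sweet vernal grass, clipping lowers the pathogen share mostly through one variant assigned to Eocronartium, a genus described as specific to mosses. Without it, neither that drop nor the accompanying rise in diversity is clear. Its real host and the reason for its decline are unknown. The pattern rests on one grass in one soil, so she should check her fescue as follows.

1. Rank the guild's variants by abundance and find which taxa respond to clipping. Negative binomial models with false discovery rate correction will serve for individual genera.

2. Remove the dominant responder, recalculate share and diversity, and rerun both models. Report the estimates with and without it. This comparison matters most, and it should cover effect sizes as well as P values, since a similar estimate that loses significance has not vanished.

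3. Confirm the leading taxa's identifications and consult their host records. Separate plausible fescue pathogens, including generalists, from specialists on other plants. Being dominant is no reason to dismiss a fungus.

4. Record everything else growing in planted and unplanted pots, including mosses and tiny weeds. She should drop her rule for fescue associates, because planting can also change shade, moisture and accompanying plants.

5. Where a host is doubtful, first try examining fescue and its companions separately for infection. DNA alone does not demonstrate disease.

An effect that persists among plausible fescue pathogens would make induced resistance worth testing. One that fades should be reported as mostly a single taxon's response, which still matters if that taxon is known to attack fescue. If its host is uncertain or reportedly another plant, she should look for infection before claiming or denying any change in pressure.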